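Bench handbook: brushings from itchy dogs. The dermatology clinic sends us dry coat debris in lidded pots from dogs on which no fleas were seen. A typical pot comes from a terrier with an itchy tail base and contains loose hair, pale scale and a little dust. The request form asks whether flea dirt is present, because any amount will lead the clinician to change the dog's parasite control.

Flea dirt contains blood, so a speck easily overlooked in oil can leave an obvious halo on wet paper.

1. Remove hair and halve the debris dry, because material cannot be reused.
2. Scatter half on white blotting paper and add three drops of water to dissolve the blood. Exclude bloody crusts, which also stain.
3. Let it dry for ten minutes, tap off debris and look for reddish halos.
4. Scan the remainder in liquid paraffin at ×40 total magnification for dark red particles, since paper occasionally misses them.
5. Accept either positive, because microscopy alone misses many traces.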